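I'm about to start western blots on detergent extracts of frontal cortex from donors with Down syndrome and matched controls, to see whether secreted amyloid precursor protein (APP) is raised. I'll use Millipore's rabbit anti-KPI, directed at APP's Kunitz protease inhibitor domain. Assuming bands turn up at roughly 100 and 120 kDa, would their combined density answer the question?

No. In human frontal cortex detergent extracts, that antibody's 100 kDa band is unidentified, and only the 120 kDa band lines up with cleaved APP.

Confirm this on two extracts by comparing the KPI signal with the upper bands from IBL's cleavage-specific sAPPα and sAPPβ antibodies. Give the rabbit anti-sAPPβ separately probed lanes. Measure the unmatched KPI band on its own, and show both analyses if adding it alters your conclusion.

Because full-length APP can carry KPI and runs nearby, drop the word "secreted" and report the aligned band as pooled KPI-containing APP.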